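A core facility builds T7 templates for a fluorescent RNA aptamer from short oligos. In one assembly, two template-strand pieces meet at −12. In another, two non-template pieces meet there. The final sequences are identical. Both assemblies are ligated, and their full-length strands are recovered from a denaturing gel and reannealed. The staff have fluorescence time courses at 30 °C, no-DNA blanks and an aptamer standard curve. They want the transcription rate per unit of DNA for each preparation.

The calculation begins with what the polymerase encounters. When oligos meet at −12 and remain unjoined, the strand carrying the break matters. A template nick performs close to an intact promoter, while a non-template nick roughly doubles response times at 30 °C. Here, ligation sealed the junctions and denaturing purification removed unjoined pieces. Both preparations have the same continuous promoter, so ordinary initial-rate analysis applies.

Let D be the DNA concentration and k the number of transcripts made per template per minute under these conditions. While nucleotides are plentiful and the enzyme remains active, RNA accumulates at r = kD. After a short lag, its concentration is R = kD × (t − lag).

With dye in excess and folding fast, fluorescence is F = B + aR, where B is background and a is the slope of the standard curve. Substitution gives F − B = akD × (t − lag). The straight part of the trace therefore has slope m = akD, so k = m/(aD).

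To apply this result, work through the following steps.

1. Confirm that the runs used the same DNA concentration, buffer, enzyme batch and enzyme concentration, because k depends on those conditions.
2. Subtract the no-DNA blank from each trace.
3. Fit a line after the lag and before the trace bends, staying within the calibrated range. A plateau cannot supply a rate.
4. Divide the slope by a to obtain RNA concentration per minute, then by D to obtain k.
5. Report the mean and spread across replicate reactions for each preparation.

The two values should agree within experimental error, and neither needs an adjustment for where its oligos once met. If they differ reproducibly, check the usual causes, including DNA quantification, incomplete reannealing and carryover from the gel. The facility can use whichever assembly is cheaper or easier to prepare.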